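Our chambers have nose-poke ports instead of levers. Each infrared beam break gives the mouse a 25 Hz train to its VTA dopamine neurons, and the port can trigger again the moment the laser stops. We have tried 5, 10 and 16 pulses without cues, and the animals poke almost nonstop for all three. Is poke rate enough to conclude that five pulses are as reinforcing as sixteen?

Not on that schedule. A snout can only move in and out so fast, and even a modest train can hold a mouse at that limit when it is always available.

Have the software withhold stimulation for 1 s after each train ends while still recording pokes. Weak trains tend to lose their hold across that gap, whereas strong ones keep the animal responding.

Give one train length per session, with ten minutes each at waits of 0, 1, 3, 10 and 0 s. Count pokes in each block's final five minutes, take square roots, and test the length-by-wait interaction within mice. Check that poking recovers at the end and that differences survive excluding pokes during the light.

The 1 s value rests on limited lever work, so verify it on your ports. Labs disagree: 3 s can suppress mice, while rats can tolerate 20 s. Go longer if everything stays high and shorter if everything collapses. Try 5–10 pokes per train too. Such ratios can distinguish frequencies in rats, though durations may behave differently and steeper demands can extinguish responding.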